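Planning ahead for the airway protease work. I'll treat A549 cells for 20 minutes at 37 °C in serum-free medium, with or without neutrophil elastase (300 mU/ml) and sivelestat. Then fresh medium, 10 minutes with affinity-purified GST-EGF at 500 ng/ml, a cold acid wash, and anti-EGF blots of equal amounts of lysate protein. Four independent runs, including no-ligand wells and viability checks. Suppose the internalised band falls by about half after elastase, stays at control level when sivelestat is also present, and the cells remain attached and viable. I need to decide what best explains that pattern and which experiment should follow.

Acid washing removes surface ligand, so the band mainly reports EGF taken into the cells. Could the GST tag be engaging the receptor itself? GST is not an EGFR ligand. It does dimerise, which could alter avidity, but every treated well receives the same fusion protein, added after the elastase medium is removed. The tag gives no reason for a fall that depends on elastase and is prevented by sivelestat, so it doesn't change the interpretation.

Protection by sivelestat ties the effect to catalytic activity. Attached, viable cells and equal protein loading argue against cell loss. Twenty minutes is too short for reduced receptor synthesis to halve uptake, but ample for an extracellular protease to cut exposed proteins. The simplest explanation is fewer intact binding sites at the surface, although uptake alone cannot separate that from slower endocytosis.

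To distinguish them, I'll repeat the same treatments and measure ligand binding at 4 °C, omitting the acid wash. In parallel, I'll blot lysates and concentrated medium with antibodies to the extracellular and cytoplasmic domains of EGFR. Cleavage predicts lower binding, less full-length receptor and possibly a shortened cell-associated fragment, all prevented by sivelestat. Normal binding with intact receptor would point to the uptake machinery.

My working explanation is that elastase cleaves the EGFR ectodomain and so reduces EGF binding and uptake. The next experiment is the domain-specific EGFR blot paired with cold binding.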